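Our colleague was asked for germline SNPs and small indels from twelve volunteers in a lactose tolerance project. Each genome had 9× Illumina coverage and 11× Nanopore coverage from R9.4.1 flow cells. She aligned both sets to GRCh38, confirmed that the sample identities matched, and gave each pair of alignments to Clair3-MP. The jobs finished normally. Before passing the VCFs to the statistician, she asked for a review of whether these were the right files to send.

Send the joint calls as planned. A reviewer has reason to object when shallow, noisy long reads are added to short reads that were already sufficient. At 20× to 30× Illumina, an extra 10× of R9.4.1 can double or triple the error, because conflicting indel alleles in repeats cloud otherwise clear evidence. Training the model on that mixture does not prevent it.

These volunteers, however, have only 9× Illumina, well under the rough boundary of 15×. Many heterozygous sites will have just one or two short reads carrying the alternate allele, and some will have none. Even a light Nanopore run supplies evidence that is really missing, so setting it aside would cost accuracy.

The boundary is approximate and experience differs between labs, so her usual pipeline validation should confirm it. She can downsample a truth genome excluded from training to 9× and 11×, then call it from each platform and from both. For SNPs and indels separately, (1 − joint F1)/(1 − better single-platform F1) should fall below one.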